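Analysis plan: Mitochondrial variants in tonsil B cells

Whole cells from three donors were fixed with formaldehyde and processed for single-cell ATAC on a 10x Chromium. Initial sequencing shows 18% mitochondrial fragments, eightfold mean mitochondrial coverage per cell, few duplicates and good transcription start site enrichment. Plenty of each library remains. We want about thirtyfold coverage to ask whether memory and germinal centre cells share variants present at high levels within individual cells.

We will sequence the existing libraries more deeply. A modest mitochondrial share after formaldehyde would prompt a change to cold methanol on DNBelab C4, where crosslinks may impair amplification. These libraries came from the Chromium, where formaldehyde is established, and their low duplication shows that unread molecules remain. Required reads scale at least as target depth divided by current depth, so we will obtain roughly four to five times the present total, adding more if duplication climbs. We will then align with nuclear copies of mitochondrial DNA masked, confirm coverage and compare variants between populations.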